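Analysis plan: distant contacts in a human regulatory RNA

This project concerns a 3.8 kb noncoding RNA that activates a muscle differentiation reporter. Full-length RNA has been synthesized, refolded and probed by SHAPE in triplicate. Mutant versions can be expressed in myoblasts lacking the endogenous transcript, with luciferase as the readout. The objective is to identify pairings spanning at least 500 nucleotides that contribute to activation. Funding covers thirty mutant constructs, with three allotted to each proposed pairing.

**Rationale.** Candidates will be drawn from both restrained and unrestrained predictions. SHAPE restraints reflect the prevailing structure of the refolded transcript, in which transient or protein-assisted contacts may be open or replaced by local helices. Selecting only unreactive helices from that model could exclude them, even after suboptimal sampling or small changes to the parameters.

**Prediction.** One run will apply the pairing term m × ln(reactivity + 1) + b, with m = 2.6 and b = −0.8 kcal/mol. The other will use thermodynamics alone. Both will cover the entire sequence, allow any pairing span and include suboptimal sampling. Only independently verified structures may be forced.

**Allocation.** Qualifying helices will be pooled and classified as shared, SHAPE-only or thermodynamics-only. Substantial disagreement is expected. The classes will receive four, three and three tests respectively, filled in order of pairing probability within the class. Probabilities will not be averaged, as this would disadvantage helices specific to one run.

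**Retention rule.** No thermodynamics-only candidate will be removed or demoted because of high reactivity, a position in a hairpin loop or a competing local partner. Additional probing of the refolded material will not be grounds for exclusion either. This rule preserves the candidates that the second run is meant to supply.

**Exploratory candidates.** We will record complementary segments that are close but not paired with each other in the SHAPE model, measuring separation by the number of base pairs crossed.

**Validation.** Each helix will be tested with two disruptive mutants and their compensatory combination. Activities will be normalized to wild type. Pairing will be considered supported when the double clearly exceeds both singles and their product, which is the expectation for independent defects. Partial rescue will qualify. Weak effects will be reassessed at limiting expression.

**Limitations.** The strategy has little supporting evidence and no known false-positive rate, and the allocation and proximity criterion are untested. We will therefore report outcomes by class. Absence from both predictions will not count as disproof, since standard folding omits pseudoknots.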